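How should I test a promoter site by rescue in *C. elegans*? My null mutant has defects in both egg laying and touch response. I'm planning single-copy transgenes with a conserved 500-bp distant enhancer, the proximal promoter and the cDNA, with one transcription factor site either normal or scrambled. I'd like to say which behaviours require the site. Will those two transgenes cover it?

Make four. Add the same pair with a longer enhancer fragment, keeping a few kilobases of native flanking DNA. A minimal piece can rescue perfectly well and still leave the gene dependent on a site that it could do without if the flanks were present, so your positive control won't reveal the problem.

At the *NIN* gene of the legume Lotus, for example, nodules form despite a mutated promoter motif when the enhancer fragment is 5 kb. At 1 kb they apparently don't, although that is a visual assessment without total counts. Nobody can promise the same for worms, which is why you test it.

Introduce all four into the null background in one batch, at the same insertion site. Check that both intact versions rescue, then score egg laying and touch response separately, since they may give different answers.

When the lengths agree, 500 bp is adequate for that comparison, and you should confirm any requirement by editing the endogenous site. When a behaviour fails only with the short scrambled transgene, keep the long enhancer and don't describe the site as essential for it.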